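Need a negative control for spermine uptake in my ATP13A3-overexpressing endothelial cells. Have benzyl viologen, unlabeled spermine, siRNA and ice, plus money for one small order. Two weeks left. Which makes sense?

Use unlabeled spermine as your main negative control. Add a 100-fold excess, typically 100 µM, together with the probe to reveal nonsaturable background. Keep exposure short and check viability, as overexpressers may be spermine sensitive. Limit toxic spermine oxidation with serum-free medium or heat-inactivated serum, since aminoguanidine may impair uptake.

Competition won't establish ATP13A3 dependence, so also run the siRNA and spend your order on a matched non-targeting control if you lack one. Check that your siRNA recognizes the construct, which may lack UTRs or be codon optimized. Transfect now at 10 to 25 nM, then measure uptake and knockdown at 48 to 72 hours, alongside parental or empty-vector cells if available. That leaves week two for repeats.

Run one plate on ice to estimate surface binding. Benzyl viologen isn't ATP13A3 selective, can be toxic and doesn't block uptake in every line. If competition is inconclusive or toxic and your order is unspent, buy the competing substrate MGBG (10 µM, 30-minute pretreatment). Pilot either drug in your cells before relying on it.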